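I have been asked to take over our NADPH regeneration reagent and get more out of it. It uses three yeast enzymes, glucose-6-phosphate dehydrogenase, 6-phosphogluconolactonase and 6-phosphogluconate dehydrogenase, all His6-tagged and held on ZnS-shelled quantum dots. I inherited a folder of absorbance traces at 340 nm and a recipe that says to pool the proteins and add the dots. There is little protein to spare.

What catches my eye is that both dehydrogenases are multimers, so their tags can tie dots together. Whatever binds consecutively probably ends up adjacent, and pooling throws that control away. I'll give the dots glucose-6-phosphate dehydrogenase first, lactonase ten minutes later, and the second dehydrogenase ten minutes after that. Reaction order should outrun pooling, with backward loading slowest. Another tube will get one third of its dots ahead of each protein, which should help further. Reports elsewhere disagree, so I'll check both against the inherited recipe in triplicate, holding protein constant.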